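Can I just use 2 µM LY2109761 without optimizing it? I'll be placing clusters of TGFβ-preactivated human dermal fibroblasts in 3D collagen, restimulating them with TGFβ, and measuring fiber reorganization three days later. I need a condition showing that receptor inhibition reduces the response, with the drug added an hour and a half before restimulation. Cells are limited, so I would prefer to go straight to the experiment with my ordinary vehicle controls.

Yes. For those cells, that assay and that schedule, 2 µM is the concentration known to suppress TGFβ-induced remodeling, so you can skip a separate optimization run.

Keep DMSO identical across conditions and no higher than 0.2%. Your TGFβ-plus-vehicle and vehicle-only gels will show how complete the suppression is, so report what you measure. Within the same experiment, give a few gels the inhibitor without TGFβ, which will show whether the compound does anything by itself.

What you should resist is turning up the dose to remove any leftover remodeling. Suppression is lost above approximately 10 µM, and even 10 is no guaranteed ceiling. At 20 µM the drug actually induces remodeling through MEK–ERK, with no TGFβ added. SMAD remains off and the cells remain healthy at both 2 and 20 µM, so the routine checks would pass while your cultures appeared receptor independent.

Save the full titration, in threefold steps from 20 µM to under 1 µM, for when you change cells, inhibitor, assay or timing. Run this experiment at 2 µM.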